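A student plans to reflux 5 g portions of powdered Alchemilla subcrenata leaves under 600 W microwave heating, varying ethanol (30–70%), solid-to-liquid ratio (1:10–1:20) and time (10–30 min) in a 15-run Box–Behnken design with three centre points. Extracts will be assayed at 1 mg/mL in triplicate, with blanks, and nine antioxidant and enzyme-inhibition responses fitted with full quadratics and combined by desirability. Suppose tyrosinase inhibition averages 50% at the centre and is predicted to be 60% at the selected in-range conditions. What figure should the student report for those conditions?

Let's start with what the design assumes. Response surface methods grew up around chemical processes whose outputs change smoothly over a limited operating range. Do powdered leaves in aqueous ethanol behave that way? Broadly, they should. Extraction rises and levels off with time, solvent composition usually gives a broad optimum, and heat damage accumulates gradually. Reflux holds the temperature near the solvent's boiling point, so we have no obvious abrupt transition for a quadratic to miss.

Could 15 runs still mislead us? We fit ten coefficients, leaving five residual degrees of freedom, two of them for pure error. That gives a weak lack-of-fit test, and selecting an optimum tends to favour upward errors. If residual scatter were roughly two or three percentage points, we would expect prediction errors of a few points, short of erasing a ten-point gain. Desirability also selects a compromise across nine responses, which limits how hard we chase tyrosinase noise. We would be more cautious with large residuals or an optimum at a corner, which this design does not sample, but nothing given indicates either.

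The assay, in turn, works most simply with clear solutions of single inhibitors, whereas Alchemilla extracts are coloured and rich in tannins. Extract blanks handle the colour. Tannins may inhibit by binding protein nonspecifically, which limits claims about mechanism, but the response is still the extract's inhibition in this assay. At 50–60% we are also well clear of its ceiling, and a fixed 1 mg/mL compares activity per mass of extract.

So the student should report 60% as the model-predicted tyrosinase inhibition at 1 mg/mL, with the selected conditions and the prediction interval. That is ten percentage points above the centre average, and we have no grounds for discounting it by an arbitrary amount. Fresh extractions at those conditions would supply a measured value to report alongside it.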